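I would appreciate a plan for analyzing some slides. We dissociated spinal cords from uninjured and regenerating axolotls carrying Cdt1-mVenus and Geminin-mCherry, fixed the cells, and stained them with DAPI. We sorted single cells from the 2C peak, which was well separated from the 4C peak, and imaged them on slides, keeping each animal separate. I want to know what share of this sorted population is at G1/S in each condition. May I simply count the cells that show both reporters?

Axolotl FUCCI can show both colors twice in a cycle, first at G1/S and then from G2/M through mitosis, because the Cdt1 probe comes back before division. In unsorted tissue, calling every double-positive cell G1/S therefore overcounts that stage. The remedy there is EdU given until fixation, for longer than G2 plus M but too briefly for labeled daughters to reach G1/S. Unlabeled double-positives are scored as G1/S and labeled ones as G2/M.

Your cells, however, came from the 2C peak. Cells in G2 or mitosis have 4C DNA, so the sort has already removed them. You can count by color, with no need for EdU.

1. Set a threshold for each channel using reporter-negative cells prepared the same way, and hold the imaging settings constant.
2. Outline the nuclei in DAPI, discarding debris and overlapping cells.
3. Score mVenus-only nuclei as G0/G1 and double-positive nuclei as G1/S. Any mCherry-only nuclei inside this gate are probably in early S, having copied little DNA.
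4. Leave nuclei with neither color unassigned. If they are common, look into silencing or signal loss during preparation.
5. For each animal, divide the double-positive count by the number of assigned nuclei. Compare conditions with animals as the replicates.
6. Report the result as the G1/S share of reporter-positive 2C cells. One such fraction does not establish proliferation rate or synchrony, and you would need a time course to address those.

Results with these reporters are mixed across laboratories, so confirm the color order in your line by following a few live cells through a cycle if nobody has done so. The exclusion of G2/M from your slides rests on DNA content, and it holds whether your line has one overlap or two.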